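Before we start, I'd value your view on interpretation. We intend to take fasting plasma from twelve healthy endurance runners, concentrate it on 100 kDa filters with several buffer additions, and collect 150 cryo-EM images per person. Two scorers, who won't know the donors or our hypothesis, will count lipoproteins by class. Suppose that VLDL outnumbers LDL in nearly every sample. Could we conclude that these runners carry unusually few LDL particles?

Reviewers will ask about scorer expectations, but your blinding answers that. The weak point is the step from how often something is seen to how much of it there is. That step needs every class to be equally detectable, which fails when you view them through a thick suspension of smaller matter. The superimposed specks drown out objects near their own scale, while big objects keep a recognisable edge.

In your images the specks will be plasma proteins, LDL will be lost among them, and VLDL will survive. You could get your supposed result from people whose LDL greatly outnumbers their VLDL, and credit to running what the preparation had done. Both scorers could agree perfectly, since they would miss the same particles.

So no, that conclusion wouldn't follow. Plasma held on a 100 kDa filter retains immunoglobulins, fibrinogen and residual albumin despite buffer additions, and these obscure LDL. Clear VLDL, an occasional vesicle near 50 nm and doubtful LDL are what a successful grid looks like. The fraction missed is unknown, so you can't apply a correction. Repeating the work with a 35 nm size exclusion column would offer false confirmation, because its clean images are depleted of LDL.

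Record 18–25 nm candidates as putative and drop the ratio. Grid counts aren't plasma concentrations anyway, as particles can stick to carbon. To test your idea, measure LDL particle concentration by NMR in unfiltered plasma from the runners and from matched controls.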